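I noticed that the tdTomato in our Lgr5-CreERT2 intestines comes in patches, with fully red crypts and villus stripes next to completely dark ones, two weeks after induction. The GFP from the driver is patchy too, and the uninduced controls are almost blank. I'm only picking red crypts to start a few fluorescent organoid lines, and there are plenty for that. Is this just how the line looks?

Yes, that's how the line looks. The widely used Lgr5-EGFP-IRES-CreERT2 allele is silenced in many crypts, so GFP and Cre are both patchy. By two weeks, labeled stem cells have filled much or all of their crypts and sent red ribbons up the villi, while silent neighbors stay dark. Your nearly blank controls are reassuring, as a few red cells without tamoxifen are expected.

Go ahead and pick your crypts. The proximal small intestine usually gives the best labeling and grows readily. It's often easiest to plate sparsely, at roughly 50 to 100 crypts per dome, and pick uniformly red organoids after four or five days. Move each to its own well, break it up, and add 10 micromolar Y-27632 for the first two days to help it recover.

Check for dark sectors over the first couple of passages, since some crypts will still contain unlabeled stem cells, and pick again if any appear. Then freeze a few early vials of each line.

The tdTomato is permanently switched on, so you won't need tamoxifen in culture, and the organoids will stay red even if their GFP is faint or patchy.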